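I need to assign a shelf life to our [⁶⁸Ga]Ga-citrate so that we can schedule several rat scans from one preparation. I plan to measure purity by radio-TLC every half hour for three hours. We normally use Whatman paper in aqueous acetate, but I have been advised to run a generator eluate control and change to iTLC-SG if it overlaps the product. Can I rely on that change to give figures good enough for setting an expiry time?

Yes. In acetate, iTLC-SG cleanly resolves free gallium, near Rf 0.1, from the citrate, near 0.9. On paper, free gallium can divide between the origin and the product region, so a deteriorating preparation could appear to stay within specification. Not every lab sees the same pattern, which is why you need your own control.

Before the time course, develop eluate and product on separate paper strips exactly as you normally would. Paper can stay if the eluate puts nothing where the product runs. Otherwise, use iTLC-SG with 1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water, and run both controls again. Set the boundary between their peaks, around Rf 0.5, and take purity (%) as 100 × product counts / total strip counts.

To look for colloid, add an iTLC-SG strip in acid-citrate-dextrose solution A. Origin activity suggests colloid, although the strip may not catch all of it.

Use the system that passed your controls throughout, and set expiry no later than the last time point up to which every sample meets specification.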